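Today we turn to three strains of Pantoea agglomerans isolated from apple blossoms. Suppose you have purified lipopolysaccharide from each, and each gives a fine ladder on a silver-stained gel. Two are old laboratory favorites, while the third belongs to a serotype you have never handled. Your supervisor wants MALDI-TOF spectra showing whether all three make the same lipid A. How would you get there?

Habit says to boil everything for an hour in 1% acetic acid and 1% SDS, but one strain may need roughly quadruple the acid, detergent and time. We don't know how often that happens, and the spectrometer scarcely sees uncleaved material. So ask your gel whether each strain's ladder disappears. If it survives, double both reagents, then double again if necessary, sampling hourly for four hours each time. Take the gentlest treatment that works. Then confirm that spectrum with independently prepared LPS, boiled in 1 M acetic acid for 1.5 to 4 hours.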